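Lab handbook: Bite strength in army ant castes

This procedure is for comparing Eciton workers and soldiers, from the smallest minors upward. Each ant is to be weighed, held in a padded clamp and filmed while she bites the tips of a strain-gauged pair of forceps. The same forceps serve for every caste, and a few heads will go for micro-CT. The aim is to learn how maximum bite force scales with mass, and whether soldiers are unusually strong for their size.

1. Measure the mandible opening angle of every bite. Force depends on this angle, and one tip thickness can put castes in different postures, so a raw regression can mix posture with strength. In one leaf-cutter species, larger workers bite at narrower angles on average, and correcting for this changes the exponent. Check for such a trend in Eciton.

2. Standardise forces for misalignment, leverage along the forceps and contact position on the mandible. Each alters the reading without any change in the muscle.

3. Build size classes around the scanned specimens, which supply fibre length L at each angle. A workable class has at least eight ants within about 25% of the scanned ant's mass.

4. Model stress as σmax·exp[−β(1−L/Lopt)²], where σmax is peak stress, β sets curve shape and Lopt is optimal fibre length. Convert stress to force with the scanned anatomy. Use parameters suited to army ants, since leaf-cutter values may not transfer.

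5. Fit three versions: one optimum angle for all ants, one per class, and a common optimum with stress or curve shape varying by size. This step matters most. If only the optimum is free, other muscle differences can masquerade as a moving peak.

6. For each version, divide every force by its modelled fraction of peak force and refit log force on log mass. The exponent rises if the larger ants are assigned smaller fractions, and falls in the reverse case, so the choice bears directly on how strong soldiers look.

7. Compare the exponents and the errors on bites withheld from fitting. Reduced scatter alone does not validate separate optima, because a common curve might achieve it too.

8. If the exponents agree, or one version predicts clearly better with its peaks inside the sampled angles, report the exponent from the simplest version that predicts best. Otherwise, report the range, and call soldiers unusually strong only if they are so under all three versions.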